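Repeated enzyme harvests are meant to collect successive crops of cells growing out of heart tissue. In serum-free medium, later crops can collapse. The enzyme probably also removes the dish's adhesive coating, so emerging cells cannot grip, and productive tissue looks exhausted.

Detergent is meant to admit antibodies into cysts of the parasite Toxoplasma. Left in every buffer, it can extract a protein from the rim of older cysts, which then seems to have moved inward. Both treatments seem to reach past their targets, causing damage that can pass for biology.

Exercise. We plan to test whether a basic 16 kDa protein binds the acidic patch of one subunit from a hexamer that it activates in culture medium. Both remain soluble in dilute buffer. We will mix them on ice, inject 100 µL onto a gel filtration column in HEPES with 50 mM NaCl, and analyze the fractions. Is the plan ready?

Solution. The answer depends on a weak attachment surviving the procedure, and such attachments are the first casualties of handling. Salt, included to prevent sticking to resin, corresponds to the enzyme or detergent. The charged contact corresponds to the coating or rim protein. Salt screens it while the column separates the partners, so real binding could be reported as absent, especially without the hexamer's multiple contacts. Unlike a coating, it cannot usefully be restored afterward.

Change the buffer first. A biologically active, charge-driven complex may persist at 5 mM NaCl and be largely gone at 10 mM, although this threshold comes from a single pair. Dialyze both stocks into 20 mM HEPES, 5 mM NaCl, pH 7.2, and use it throughout. Let unbound basic protein adsorb, and count only co-elution, compared with each protein alone, as binding. Check for artifacts without resin, using native mass spectrometry near 5 mM ammonium acetate.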